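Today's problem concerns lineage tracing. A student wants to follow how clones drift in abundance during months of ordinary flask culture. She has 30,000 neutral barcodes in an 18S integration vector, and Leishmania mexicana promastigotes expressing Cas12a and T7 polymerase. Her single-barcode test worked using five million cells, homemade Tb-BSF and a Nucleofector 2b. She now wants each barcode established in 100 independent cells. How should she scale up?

You might tell her to repeat what worked. But she needs three million transfectants, and her routine cuvette gives a few thousand. She would need around a thousand pulses.

Cas12a cutting already buys her about 25-fold. The gain she is missing is separate: the Lonza Basic Parasite Nucleofector kit gives roughly another 20-fold over Tb-BSF, on the same machine and program. Together they bring her to about 1%. She should also load twenty times as many cells.

First, calculate cuvettes as barcodes × coverage ÷ (cells per cuvette × efficiency). With 10⁸ cells at 1%, that is three. Order six to allow for a pilot and shortfalls.

Second, for each cuvette, combine 10 µg of linearized donor and 10 µg of validated 18S crRNA template in 20 µL of water, and heat-sterilize it. Don't bother lengthening the homology arms, since about 60 nucleotides will do at a cut site.

Third, harvest 10⁸ cells, which is 20 mL at 5×10⁶/mL. Wash once in Tb-BSF and resuspend in 100 µL of kit reagent.

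Fourth, add the DNA and pulse the 120 µL once with X-001 in the kit's own cuvette. Adopt the reagent, cuvette and volume together, because we don't know how much each contributes.

Fifth, recover in 20–50 mL of medium per cuvette. After six hours, select for the donor, using 40 µg/mL if the drug is puromycin, and maintain selection for Cas12a.

Sixth, subculture at 10⁷/mL, always carrying more than three million viable transfectants.

The evidence for the kit's advantage is narrow, so she should check it. Plate limiting dilutions from a one-cuvette pilot, and later from the real pool, before appreciable growth. Efficiency is −ln(fraction of empty wells) divided by input cells per well. That value sets her final cuvette number. Finally, she sequences the pool against the plasmid library to check representation.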